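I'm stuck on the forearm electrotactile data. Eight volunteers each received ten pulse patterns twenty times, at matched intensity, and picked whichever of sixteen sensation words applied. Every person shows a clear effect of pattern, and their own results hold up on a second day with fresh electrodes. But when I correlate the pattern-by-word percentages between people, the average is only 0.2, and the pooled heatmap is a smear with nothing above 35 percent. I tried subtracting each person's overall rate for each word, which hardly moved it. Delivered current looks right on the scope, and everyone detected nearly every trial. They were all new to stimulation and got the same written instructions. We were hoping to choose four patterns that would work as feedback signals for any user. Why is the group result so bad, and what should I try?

Most likely, your volunteers distinguish the patterns but use different words for them. Novices have no shared vocabulary for electrical stimulation, so one person's "buzz" is another's "tingle." Pooling smears those stable individual results, and subtracting word rates only corrects how often someone uses a word, not what they mean by it. The other real possibility is that sensations differ with electrode position and nerve anatomy.

I'd work in this order, starting with the data you have.

1. Build a ten-by-ten matrix for each person from the Euclidean distances between their patterns' word profiles. These don't depend on which words carry a change. Correlate the 45 unique distances between people, using each person's day-to-day correlation as the ceiling. Agreement near that ceiling means they find the same patterns alike or different, even if their sensations aren't identical. Plot the matrices and recheck within any clusters, since one sharp split can produce high agreement by itself and you need four distinct signals.

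2. If they agree, divide each matrix by its maximum and combine them by averaging or with DISTATIS. Search all 210 sets of four patterns for the one whose closest pair is best separated in the worst-off volunteer. Check it by selecting on seven people and testing on the eighth, in rotation.

3. If they disagree, suspect real perceptual differences. Standardize electrode position against anatomical landmarks, fix forearm posture, and ask where each sensation is felt. Sensation spreading into the hand suggests you're recruiting a nerve trunk, so move the electrodes.

4. Test your best four on new volunteers in a four-choice identification task. Give about ten minutes of training with feedback, then twenty trials per pattern without it, and inspect each person's confusion matrix. Set a target beforehand, perhaps 90 percent correct, and jitter the amplitude slightly so leftover intensity differences can't serve as cues.

If no common set works, use a short calibration to choose four per user, or make the patterns differ in rhythm or burst count, which usually transfers between people better than sensation quality. Feedback signals only need to be distinguishable and learnable, so your users never have to agree on what to call them.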